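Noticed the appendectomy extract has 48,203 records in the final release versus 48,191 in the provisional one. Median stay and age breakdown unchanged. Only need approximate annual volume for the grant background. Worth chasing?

No, it isn't worth chasing. Twelve records out of about 48,000 is a difference of 0.025%, and small changes like that are normal between provisional and final releases as late submissions and corrections come in. The unchanged median stay and age breakdown give you no reason to suspect anything more.

Assuming the extract covers one year, write "approximately 48,000 appendectomies annually" and cite the final release with its data year.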